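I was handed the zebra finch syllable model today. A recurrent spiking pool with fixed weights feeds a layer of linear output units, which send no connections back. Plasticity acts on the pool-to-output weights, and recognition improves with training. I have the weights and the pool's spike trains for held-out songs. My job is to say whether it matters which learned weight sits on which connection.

Would a shuffle be fair? It misleads when learning changes a recurrent network's excitation/inhibition balance, because rearranging those weights can wreck the dynamics. Then I would need an untrained random network set to the final balance.

Here, though, learning touches only the linear outputs, and nothing feeds back. The pool fires identically however I arrange those weights, so there is no balance change to match.

I will shuffle the output weights many times, score the held-out songs without refitting, and read a consistent drop as evidence that their arrangement matters.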